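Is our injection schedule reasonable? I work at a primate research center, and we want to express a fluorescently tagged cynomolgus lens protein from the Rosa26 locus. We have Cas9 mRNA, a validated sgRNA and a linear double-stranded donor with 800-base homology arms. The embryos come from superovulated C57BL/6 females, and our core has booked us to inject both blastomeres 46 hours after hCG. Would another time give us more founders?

The best stage for knock-in depends on the species of the embryo. In cynomolgus embryos, waiting until two cells appears to cost much of the yield, and waiting until four costs more, so zygotes are the default there.

Your coding sequence comes from a monkey, but your embryos are C57BL/6 mice, so that concern does not apply. Late 2-cell mouse embryos have a long G2 phase and open chromatin, which may explain why they give roughly twice the knock-in rate of zygotes. Keep your booking, since it falls within the usual window of 45–48 hours after hCG.

Inject both blastomeres with Cas9 mRNA at 100 ng/µl, sgRNA at 50 ng/µl and donor at 100 ng/µl. To reduce competing microhomology-mediated end joining, you can add CasRx mRNA at 100 ng/µl and three or four Polq guides at 50 ng/µl each. That often doubles the yield again, although some loci gain little. Transfer the embryos as usual, and sequence both junctions in candidate founders.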